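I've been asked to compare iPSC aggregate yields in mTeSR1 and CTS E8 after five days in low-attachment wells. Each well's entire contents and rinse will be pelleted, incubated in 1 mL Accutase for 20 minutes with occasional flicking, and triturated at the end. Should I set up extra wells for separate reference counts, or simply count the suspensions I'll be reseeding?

I'll be inferring totals from processed material, which goes wrong if processing removes some of it. Retinal cell totals read low, for example, when dissection trims off the edge. With stem cell aggregates in a new medium, stirred dissociation can lose 30–70% behind a reassuring viability figure, probably through shear.

But that loss is the shortfall of a stirred harvest against a gentle tube digestion, and my cells never meet an impeller. The whole culture goes into a tube for the very same gentle digestion that a reference sample would receive. Extra wells would only repeat the measurement.

I'll count the reseeding suspensions in triplicate, multiply by their volumes, and compare media with each well as one replicate.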